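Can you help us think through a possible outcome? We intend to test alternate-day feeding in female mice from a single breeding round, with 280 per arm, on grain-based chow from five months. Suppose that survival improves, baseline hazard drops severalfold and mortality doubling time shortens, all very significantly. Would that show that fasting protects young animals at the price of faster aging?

You would be drawing a detailed biological conclusion from one batch. A batch's peculiarities are shared by its members, so they escape its standard errors. Rabbit antibodies illustrate this: the same vaccine can yield different potency in successive groups of animals, for unknown reasons, even though stored samples retest consistently.

Your breeding round is such a batch, and the apparent trade-off would look firmer than it is. Gompertz parameters compensate for each other, so unusually few early deaths among fasted mice could produce both changes. You might spend years explaining a cost that never recurs.

However significant it is, the slope-versus-baseline split can change sharply between cohorts while the overall benefit holds. Report longer survival and its Cox hazard ratio. Check the fits against Kaplan–Meier curves, and refit with delayed entry to probe the early deaths. Even if they pass, claim a trade-off only after an independent cohort, fitted separately, shows both changes at similar sizes.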